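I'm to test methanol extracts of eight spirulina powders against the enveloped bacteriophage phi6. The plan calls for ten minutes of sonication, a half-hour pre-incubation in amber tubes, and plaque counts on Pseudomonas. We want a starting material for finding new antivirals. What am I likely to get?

I'll be comparing crude mixtures with much of their chemistry in common. Abundance needn't track activity, so one scarce, potent ingredient could set every score.

Spirulina is rich in chlorophyll, which can degrade to pheophorbide A during processing. I might see large differences between powders and mistake the most degraded for the most interesting.

In leaf extracts, traces of that pigment can supply all the activity against an enveloped virus, even with dark incubation. Reports vary between labs, and I can only suspect it for spirulina and phi6. I'll check by measuring it in each extract at 650 nm by HPLC against a standard, and titrating the pure compound in three independent runs of my own assay. That gives a predicted plaque reduction for each dose. Using doses that spare the bacteria and keep the prediction below saturation, I'll shortlist strongly active powders that beat it by more than the combined error.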